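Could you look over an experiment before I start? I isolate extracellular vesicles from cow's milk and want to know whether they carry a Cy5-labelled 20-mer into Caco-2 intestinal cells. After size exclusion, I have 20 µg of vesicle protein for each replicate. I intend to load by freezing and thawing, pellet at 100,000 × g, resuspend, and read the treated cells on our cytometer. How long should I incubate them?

Four hours is a good start, but drop the spin after loading. With so little material, one ultracentrifugation can remove nearly all vesicle-associated signal, making a useful carrier look inert.

Combine your 20 µg with 1 nmol of oligo in 20 µL of DMEM. Run three cycles of liquid nitrogen, 10 minutes at −80 °C, thawing at 25 °C, and 10 minutes at 700 rpm. Put the entire mixture on about 100,000 cells, in a final 250 µL of medium with vesicle-depleted serum.

Give comparison wells the same buffer and the full 1 nmol without vesicles, so both contain 4 µM oligo. Include untreated and lipofected cells too. After incubation, wash the cells and subtract the oligo-only fluorescence from the vesicle-well fluorescence. Report that difference alongside the percentage of positive cells. It estimates vesicle-dependent signal but does not establish cytosolic delivery.

Evidence for the loss comes from one laboratory, and milk vesicles may differ. You can check by capturing spun and unspun samples on aldehyde/sulfate latex beads and comparing their fluorescence.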